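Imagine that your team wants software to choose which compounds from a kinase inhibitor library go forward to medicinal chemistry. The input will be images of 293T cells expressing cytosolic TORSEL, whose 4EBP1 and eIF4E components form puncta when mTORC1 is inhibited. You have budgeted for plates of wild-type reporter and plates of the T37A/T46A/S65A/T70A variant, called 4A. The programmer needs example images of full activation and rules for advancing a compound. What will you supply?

Take your images of full activation from a reporter in which every serine and threonine of 4EBP1 has become alanine. That construct forms puncta constitutively and no longer responds to Torin1. Include the four major sites, because if you change only the others, it responds like wild type.

Why not use the 4A plates? Because in 293T cells, 4A still gains puncta under Torin1, whether expression is low, medium or high. Train on untreated 4A, and your software learns that a partial signal is the maximum. Tell it that any rise in 4A is an artifact, and it rejects Torin1. Some of the remaining serines or threonines, perhaps just one, hold 4A back. Their phosphorylation is a likely explanation, but the drug could instead be changing how much eIF4E is available.

Second, supply images of the off state. Use Y54A/L59A, the eIF4E-binding mutant, which makes no puncta even with Torin1. Aspartates at the four major sites are less dependable, since that reporter responds mildly at high expression unless the other serines and threonines are also alanines.

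Third, check the controls in your own cells, because the 4A result differs between labs. Treat wild type, 4A and the full mutant for 12 hours with vehicle or 50 nM Torin1. Compare cells of matching brightness, and score both puncta per cell and the percentage with more than ten. You could trust 4A only if wild type responds and 4A equals that treated level with and without the drug.

Finally, write the selection rules. Give a compound no credit for leaving the full mutant unchanged. That reporter is saturated, so a flat line cannot show action through reporter phosphorylation. Have the software retain compounds that raise wild-type puncta, including those that also raise 4A puncta. Then blot for endogenous phospho-S6K and phospho-4EBP1, and hand the chemists the compounds that the blots confirm.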